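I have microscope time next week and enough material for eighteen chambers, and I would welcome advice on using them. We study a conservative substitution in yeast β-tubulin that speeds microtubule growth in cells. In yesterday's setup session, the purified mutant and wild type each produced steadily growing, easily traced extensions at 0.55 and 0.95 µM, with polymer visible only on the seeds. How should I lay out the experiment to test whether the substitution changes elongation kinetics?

Run the two pure proteins side by side at matched concentrations. That design fails when a mutant favors assembly so strongly that it cannot be measured at wild-type loadings. One then searches much lower concentrations and, if none works, tries a 1:1 blend with wild type. Your mutant already grows cleanly at both ends of the range you used for wild type, so you can put all eighteen chambers into the direct comparison.

1. Use 0.55, 0.75 and 0.95 µM for each protein. That takes six chambers per session and allows three independent sessions.
2. Thaw fresh aliquots each day, clarify them with a cold spin, and measure their concentrations afterward. An error in a stock concentration would look like a change in on-rate.
3. Keep the buffer, seeds, temperature and imaging settings as they were yesterday. Alternate the two proteins through each session so that time on ice does not favor either one.
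4. Draw kymographs and measure plus-end speed during uninterrupted growth, ideally with the sample identities hidden. Calculate one mean per chamber.
5. For each protein and session, fit v = kC − b, with v as the mean speed and C as the concentration. The slope k reflects the apparent on-rate.
6. Divide the mutant slope by the wild-type slope within each session, and report the average ratio with its uncertainty across sessions. Show the paired speeds at each concentration as well.
7. If you quote the apparent critical concentration, b/k, describe it as a long extrapolation, and keep choosing loadings from the range where you have seen growth.

A slope ratio clearly above one would support faster subunit addition by the mutant itself. A ratio near one would also be believable, since a substitution can speed growth in cells without changing the growth of purified tubulin. In either case, you can report the rates as those of the pure mutant.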